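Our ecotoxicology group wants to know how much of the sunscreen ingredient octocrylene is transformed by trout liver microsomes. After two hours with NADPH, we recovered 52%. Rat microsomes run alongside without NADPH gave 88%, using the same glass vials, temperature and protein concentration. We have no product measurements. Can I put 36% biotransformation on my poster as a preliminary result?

No, because all 36 points could be non-metabolic. Recovery of a hydrophobic compound can vary by tens of points between microsome preparations, even with glass and equal protein, so the rat vials cannot supply the trout baseline. Calling the figure preliminary does not fix that. Write that 52% was recovered and that biotransformation is undetermined.

Then incubate the same trout preparation with and without NADPH, in replicate, extracting identically. Calculate 100 × (parent without NADPH − parent with NADPH) / starting parent, and call any difference within replicate scatter unresolved.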